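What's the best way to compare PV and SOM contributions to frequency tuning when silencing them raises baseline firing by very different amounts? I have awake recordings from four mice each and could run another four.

Compare them at matched effects on firing, and use the extra mice to get that overlap. Baseline subtraction alone won't do it, because spike threshold makes stronger disinhibition look like broader tuning.

1. In your existing data, regress each unit's light-on against light-off rates across frequencies. The slope estimates gain and the intercept estimates offset, while systematic departures suggest reshaping. Use Deming regression, since both axes are noisy.
2. Plot these measures and baseline-subtracted bandwidth against each site's change in spontaneous rate. Separate PV and SOM curves suggest different roles, whereas a shared curve suggests a difference in strength.
3. Run two more mice per line, interleaving no light with three or four powers. Work up from dim light, aiming for baseline increases of roughly 25, 50 and at most 100%, with at least 20 repeats per frequency and condition. Start light about 100 ms before the tone, keep pulses under 500 ms, and back off if bursting appears. Excessive silencing may leave cortex persistently bursty, spoiling light-off trials too. This varies between preparations, so check that light-off firing and tone responses still match those before any illumination.
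4. Compare within the overlapping range, matching layer and sound level. Use a mixed model with units nested in mice, and show each animal.

If the ranges never overlap, test whether a threshold model with only gain and offset reproduces both datasets, and limit your claims accordingly. Report the strongest stable suppression you already have too, since the unequal effect on baseline is itself a result.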